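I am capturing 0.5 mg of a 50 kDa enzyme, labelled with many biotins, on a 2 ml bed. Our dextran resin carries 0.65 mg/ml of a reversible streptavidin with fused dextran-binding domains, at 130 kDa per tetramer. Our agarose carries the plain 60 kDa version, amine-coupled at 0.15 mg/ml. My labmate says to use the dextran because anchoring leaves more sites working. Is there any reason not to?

The detail that stands out is your agarose's light loading of 0.15 mg/ml, which is only 2.5 nmol of tetramer per ml. The fusion resin carries 5 nmol/ml, even after allowing for its greater mass.

Anchored fusions lose out when they saturate their beads at far fewer molecules than dense amine coupling provides. Agarose carrying around 1 mg/ml can then bind about twice as much target. Here the fusion has more ligand as well as the expected advantage per molecule, so follow your labmate's advice.

For the load, multiply density by two usable sites, an efficiency of 0.75 and the target's 50 kDa, then divide by 1,000. That gives about 0.38 mg/ml, against 0.13 for the agarose at an efficiency of 0.5. Your 2 ml bed should saturate near 0.75 mg, and an 80% limit of 0.6 mg covers your sample.

The efficiencies are rough, so overload a test column for 30 minutes, subtract flow-through and washes from input, and check recovery in the eluate.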